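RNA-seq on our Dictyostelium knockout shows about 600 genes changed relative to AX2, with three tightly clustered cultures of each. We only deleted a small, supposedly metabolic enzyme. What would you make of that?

I'd first suspect a difference between the strains beyond your deletion. Dictyostelium clones pick up mutations and duplications, and AX2 stocks vary between laboratories. Three cultures of one clone will cluster tightly either way.

Plot fold change along the chromosomes to spot duplicated blocks. Then look for starvation and early developmental genes, such as the discoidins, carA and csaA, which would suggest a difference in growth rate or harvest density. A real metabolic defect could also cause that, so 600 genes is possible.

To settle it, test about ten of the changes by qPCR in two independent knockouts, a rescued line and the actual parent, all freshly thawed and harvested at 1 to 2 million cells per ml. Trust those shared by the knockouts and reversed by rescue.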